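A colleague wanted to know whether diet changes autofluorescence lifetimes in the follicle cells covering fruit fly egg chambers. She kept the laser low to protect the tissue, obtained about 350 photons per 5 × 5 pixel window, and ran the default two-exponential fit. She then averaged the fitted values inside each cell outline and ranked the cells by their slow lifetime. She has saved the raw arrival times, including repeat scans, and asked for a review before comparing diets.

Add up each cell's photons before fitting anything. Averaging fitted values reduces scatter but preserves any bias those fits share. At 350 photons, window fits may run short, perhaps because so few late arrivals define the slow decay. A reduced χ² near 1 does not exclude this, and she should be prepared for longer lifetimes after pooling.

To redo the analysis, she should draw the mask on the channel with the clearest outlines, smoothing only the copy used for segmentation. She can align dimmer channels by shared fluorescence patterns and apply the same mask. After dropping incomplete cells and one-pixel borders, she should sum the raw histograms in each cell. Every sum with at least 300 photons then gets a two-exponential maximum likelihood fit, giving τm = a₁τ₁ + a₂τ₂, where a₁ + a₂ = 1.

The ranking also needs replacing. Individual components repeat poorly even in pooled fits, so the slow lifetime is useful only as an image average. Cells should be compared by their phasor coordinates, g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t). Here h(t) is the cell's histogram and ω is 2π times the pulse rate.

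Findings are mixed between laboratories and may not carry over to flies, so she should report paired differences between the two analyses of her own images. Randomly thinning the cell histograms to 350 photons should lower τm if sparse counts are responsible. A Bayesian refit will show whether the offset depends on the estimator.

Her repeat scans will reveal which measurements are stable. Moving the mask by one pixel should barely alter cell values, while turning it 90° should ruin the agreement. Finally, both diets must go through the same analysis, with the sample size based on variation between flies.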